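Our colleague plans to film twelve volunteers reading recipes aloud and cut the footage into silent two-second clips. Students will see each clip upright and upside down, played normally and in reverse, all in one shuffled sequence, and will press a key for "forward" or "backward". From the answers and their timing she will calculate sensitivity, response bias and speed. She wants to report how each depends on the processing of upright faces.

The plan supports only the sensitivity claim. Upright faces gain roughly half a d′ unit whether orientations are shuffled or kept apart. Shuffled, they also draw extra "forward" answers and slightly quicker responses than inverted faces. In separate blocks, neither difference is evident. Whether shuffling causes this, rather than practice or who takes part, is unsettled.

She should add a version with one block per orientation, giving half the students upright first and half inverted first. It needs the same clips, student pool, trial counts and exclusion rules, with equal numbers of forward and reversed clips in each block and answers taken after playback.

For each student and orientation, H and F are the "forward" rates for forward and reversed clips. With z the inverse cumulative normal, d′ = z(H) − z(F) and the criterion is c = −[z(H) + z(F)]/2. She should test the design-by-orientation interaction on c and log reaction time. A gap that reliably shrinks is design-dependent, while one that persists is not explained by shuffling alone. I recommend holding back the bias and speed claims until that test is done.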